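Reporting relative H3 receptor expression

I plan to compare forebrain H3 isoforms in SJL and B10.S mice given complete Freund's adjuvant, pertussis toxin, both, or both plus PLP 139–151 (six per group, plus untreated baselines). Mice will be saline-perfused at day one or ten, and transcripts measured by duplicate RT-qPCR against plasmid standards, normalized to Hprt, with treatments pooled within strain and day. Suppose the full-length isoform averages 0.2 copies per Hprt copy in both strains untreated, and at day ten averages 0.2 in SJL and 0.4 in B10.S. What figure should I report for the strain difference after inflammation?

Your transcript starts mainly in forebrain neurons, and perfusion removes circulating blood cells while leaving that source in place. Extraction loses some RNA, but H3 and Hprt travel together, so bulk losses cancel. Reverse transcription may copy them unequally, and plasmid standards don't correct for that, but the same bias applies to both strains and drops out of their ratio. The equal untreated values also argue against a strain-specific problem with primer binding.

Infiltrating immune cells do stay behind after perfusion and contribute Hprt, particularly in SJL mice given PLP. To create this result, though, they would have to double forebrain Hprt across the pooled SJL animals, masking a rise like that in B10.S. That is implausible at day ten, when infiltration is concentrated in the spinal cord and hindbrain and is expected mainly in one of your four treatment groups.

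The last step is pooling, which could blend different responses. With equal group sizes, both strains get the same treatment mix, so the pooled ratio remains a fair average comparison. For one treatment to supply the whole difference, its B10.S group would have to reach about 1.0 while the other three stayed at 0.2. Nothing you describe suggests such an isolated fivefold response, and it would be obvious in the individual values. Milder differences between treatments would simply mean that the average needn't apply exactly to each one.

I would report twofold higher full-length H3 receptor mRNA, relative to Hprt, in B10.S than in SJL forebrain at day ten, averaged across the four treatments (0.4 versus 0.2 copies per Hprt copy). Because the untreated strains are equal, the baseline-adjusted figure is also twofold: B10.S doubled while SJL was unchanged.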